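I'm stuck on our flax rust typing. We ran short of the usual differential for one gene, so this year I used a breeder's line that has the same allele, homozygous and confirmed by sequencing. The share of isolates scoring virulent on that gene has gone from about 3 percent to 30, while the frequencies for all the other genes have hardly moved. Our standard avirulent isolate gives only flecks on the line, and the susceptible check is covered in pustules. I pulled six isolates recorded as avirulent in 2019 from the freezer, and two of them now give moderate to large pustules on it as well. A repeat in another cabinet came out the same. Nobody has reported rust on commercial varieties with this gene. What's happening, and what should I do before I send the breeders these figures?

Most likely the substitute line is the cause, and the rust population hasn't changed much. Your 2019 isolates can't have evolved in the freezer, yet two of six now look virulent, about the same share as in your survey.

The same allele can behave differently in another background. It may be expressed more weakly, enough to stop your standard isolate but not those that are less strongly recognised, such as avirulence heterozygotes. Alternatively, the old differential may carry an extra resistance gene that was masking real virulence, though the clean commercial crops make that less likely.

Inoculate the old differential, the breeder's line, a commercial variety with the gene and the susceptible check side by side. Use the two discrepant isolates, your standard, a known virulent isolate and about ten of this year's virulent ones. A few seedlings each will do, but keep some differential seed for multiplying.

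If the differential and variety resist isolates that infect the breeder's line, its background is responsible, so retype this year's virulent isolates on the original, requesting seed from a genebank if necessary. If the variety is also infected, warn the breeders that the old differential may have been hiding virulence.

Meanwhile, send the other genes' figures and mark this one as pending because the differential changed.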